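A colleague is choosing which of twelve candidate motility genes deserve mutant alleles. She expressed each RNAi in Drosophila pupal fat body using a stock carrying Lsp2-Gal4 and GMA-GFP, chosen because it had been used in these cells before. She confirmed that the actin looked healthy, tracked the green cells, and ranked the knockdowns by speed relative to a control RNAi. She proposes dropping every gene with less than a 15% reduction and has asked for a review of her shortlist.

A shortlist drawn up now could discard real motility genes, because GMA-GFP itself changes the speed of these cells, apparently lowering it. Having the reporter in every group does not guarantee that its effect cancels, since it could mask or exaggerate a knockdown acting on the same machinery.

Neither healthy images nor earlier use settles this. Utrophin-GFP slows the cells and gives itself away through thick bundles, internal rings and an overly stable meshwork, but GMA-GFP affects speed without those signs. I recommend rebuilding the stock with LifeAct-GFP, which does not significantly change speed with this driver, and checking it as follows.

1. Use Lsp2-Gal4 to express nuclear mCherry alone, with LifeAct-GFP, and with GMA-GFP. The last group will show how far the original baseline was displaced.
2. Record about 20 pupae per genotype for three hours, from roughly 16 hours after puparium formation. Low-power widefield imaging is enough.
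3. Hold body region and frame interval constant. With frames 90 seconds apart, expect around 3 µm/min in the thorax. Abdominal cells and sparser sampling give lower values.
4. Track nuclei in Z projections, fix errors, and keep tracks of at least 90 minutes.
5. Divide path length by duration and average within each pupa. Calculate bias as (reporter mean / mCherry-only mean) − 1, with a confidence interval treating pupae as replicates.
6. Take confocal images of horizontally moving cells every 30 seconds for 20 minutes. Look for about two waves per cell, peaking at the rear, and a shifting meshwork over part of the cortex.

Proceed if the dynamics are normal and the interval puts the LifeAct-GFP bias well below her 15% cutoff. A nonsignificant result alone does not show that her insertion is harmless. She should then remeasure all twelve knockdowns in that background, including the apparent negatives, before making any alleles.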